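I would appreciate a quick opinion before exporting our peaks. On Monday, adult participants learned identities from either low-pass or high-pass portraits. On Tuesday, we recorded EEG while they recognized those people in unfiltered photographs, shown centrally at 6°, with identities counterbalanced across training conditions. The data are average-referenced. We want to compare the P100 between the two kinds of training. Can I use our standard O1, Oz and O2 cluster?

Every face shown during recording was unfiltered, so your standard cluster is suitable. Those sites can turn negative when the image evoking the response is itself a small, central high-pass face. Labs report this unevenly, but in that design you would use PO7 and PO8 and check each condition's polarity, since a combined average can disguise it. Monday's images cannot cause that sensory overlap on Tuesday. Look at both waveforms as usual, choose a window containing both peaks, running beyond 140 ms if necessary, and export.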